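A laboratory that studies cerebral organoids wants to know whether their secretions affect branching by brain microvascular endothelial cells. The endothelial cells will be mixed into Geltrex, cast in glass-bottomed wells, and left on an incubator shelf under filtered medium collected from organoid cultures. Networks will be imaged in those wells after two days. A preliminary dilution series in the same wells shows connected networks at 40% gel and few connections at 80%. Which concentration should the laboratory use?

The laboratory should use 40%, as its dilution series suggests.

An endothelial-only assay can mislead when it is used to choose gel for free-floating droplets around organoids. There the gel is a temporary carrier, and cells that barely connect within it can still form networks after reaching the tissue. Those droplets must also withstand collection and shaking, which makes 80% a sensible start. Here, however, the organoids contribute only filtered medium. The cells have no tissue to reach, and the gel stays on glass without agitation. Branching in the gel is itself the outcome, so the preliminary series measured the right thing.

The procedure is as follows.

1. Thaw the Geltrex cold and chill the tubes and tips. Use the same lot as in the dilution series.
2. For each 100 µL of mixture, combine 40 µL of gel with 60 µL of cold cell suspension. Keep the final cell density used in the series.
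3. Dispense the same volume as before into each well, avoid bubbles, and allow about 30 minutes at 37°C for setting.
4. Gently add conditioned or control medium. The control should be the same medium, incubated without organoids and filtered identically, with matching supplements.
5. Distribute treatments across the plate in replicate wells, and repeat with independent organoid batches.
6. After two days, image fields chosen by a fixed rule. Measure coverage, junction density and free ends with identical settings and with treatment labels hidden.
7. Average the fields within each well, and compare conditioned medium with its matched control across batches.

Confirm that the control wells form measurable networks with room for an increase or a decrease. Raising the gel to 80% would suppress the branching under investigation in exchange for strength that these wells do not need.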